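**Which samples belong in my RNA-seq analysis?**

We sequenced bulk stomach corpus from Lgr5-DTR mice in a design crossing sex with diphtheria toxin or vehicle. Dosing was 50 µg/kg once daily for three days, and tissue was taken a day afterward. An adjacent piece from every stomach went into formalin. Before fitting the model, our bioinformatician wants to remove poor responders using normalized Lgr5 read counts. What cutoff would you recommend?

Stain the adjacent pieces for gastric intrinsic factor (GIF) and classify responders by how many chief cells remain. Sequencing pools transcripts just as qPCR does, so it shares the same weakness. After your regimen, surviving gland and isthmus cells can apparently supply enough Lgr5 to keep the total normal even when chief cells are nearly gone. Deeper sequencing will not fix that, nor will Lgr5 in situ hybridization.

Choose upright glands from the same corpus region in every animal. Include GSII to flag potentially transitional double-positive cells, and Ki67 to reveal the neighboring proliferative response. Then compute:

Fraction depleted = 1 − (GIF+ cells per gland ÷ mean in same-sex vehicle mice).

Retain treated samples with almost no basal GIF+ cells, once histology confirms their absence and controls look normal. Try 80–90% depletion in a pilot, as no threshold has been established. Reduced Gif reads (possibly annotated Cblif) and increased Rspo3 provide supporting evidence.

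This rests on little data, and labs report differing outcomes, so examine how Lgr5 reads relate to staining in your animals.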